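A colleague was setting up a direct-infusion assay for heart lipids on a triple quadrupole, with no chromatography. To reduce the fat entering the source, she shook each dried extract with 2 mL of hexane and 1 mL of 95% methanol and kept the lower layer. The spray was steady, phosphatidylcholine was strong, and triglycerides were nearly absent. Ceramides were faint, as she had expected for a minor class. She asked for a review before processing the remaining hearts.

Cut the water in the methanol from 5% to a carefully measured 2% before continuing. The faint ceramides may be partly a product of the cleanup, whichever instrument reads them. At 5% water, their signal is typically less than half of that obtained with anhydrous methanol, whereas about three quarters remains at 2%. Long and short species appear similarly affected. Strong phosphatidylcholine says nothing about this loss, because phospholipids and hexosylceramides favor methanol at either level. Most triglycerides and cholesteryl esters are already removed at 2%.

She should keep the same volumes, vortex three times for 30 seconds, centrifuge for five minutes, and dry the lower layer under nitrogen at 30°C. A deuterated ceramide added before extraction will correct for the remaining loss, though it cannot rescue undetectable ions.

Recovery from heart needs its own check. She should partition a pool in triplicate at 0%, 2% and 5% water and measure both layers, correcting for dilution and response because the fatty layer may suppress ionization. The lowest water content that gives acceptable fat removal is the one to adopt.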